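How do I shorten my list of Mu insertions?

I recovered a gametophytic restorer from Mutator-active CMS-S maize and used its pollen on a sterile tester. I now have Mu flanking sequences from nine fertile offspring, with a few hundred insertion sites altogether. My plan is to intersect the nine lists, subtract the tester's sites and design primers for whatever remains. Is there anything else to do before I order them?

Your plants came from pollen that worked only if it carried a restorer, and new mutations at many loci can provide one. A fertile offspring can therefore truly lack your insertion, however deeply you sequence. If 5% are exceptions, intersecting nine lists loses the right gene over a third of the time. Keep sites found in at least seven plants. That rate is only illustrative, so revise it as you genotype. Confirm absences by PCR, then test those plants for allelism with a known carrier. A nonallelic restorer leaves your candidate standing.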